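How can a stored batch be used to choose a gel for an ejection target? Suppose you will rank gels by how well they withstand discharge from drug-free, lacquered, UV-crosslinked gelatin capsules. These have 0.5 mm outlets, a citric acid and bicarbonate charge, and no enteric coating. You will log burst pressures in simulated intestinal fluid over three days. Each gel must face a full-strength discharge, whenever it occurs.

**Watch for a weak challenge.** If you pre-dry the acid to help the batch keep, pressure builds more slowly and the capsules burst at less than half their usual pressure. A gel could then pass simply because it was barely challenged. The outlet is thought to weaken during the longer soak, although it could instead be yielding to sustained strain.

**Prevent it at assembly.** Fill with undried citric acid monohydrate in air held at 15–19% relative humidity, and close the foil pouches there. Keep them at room temperature. Adding desiccant will make the gelatin brittle.

**Judge each shot by its peak.** By the third day, properly packed capsules open later at about their original pressure. Lateness alone is no reason to discard a result.

**Keep the schedule short.** Storage past three days is not established, and even drying both acid and air does not stop non-enteric capsules losing pressure by about two weeks.

If a batch was made with dried acid, replace it with an undried-acid batch before ranking any gels.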